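When does more of an intermediate fail to mean more product? I've been reading about Hydra, whose cells swallow fluid using cups of actin. Gadolinium makes cups much commoner in intact animals, but labelled vesicles show no detectable rise. Stalled closure is one possibility, and poor acidification hiding the dye is another.

The general point is that enriching one visible stage guarantees nothing about the stages still to come.

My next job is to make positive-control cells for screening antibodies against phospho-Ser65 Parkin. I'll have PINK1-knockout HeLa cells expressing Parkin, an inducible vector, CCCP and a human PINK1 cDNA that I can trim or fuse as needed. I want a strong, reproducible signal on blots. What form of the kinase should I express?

My instinct is to pile as much PINK1 as possible onto the outer membrane with a permanent anchor. But that would be collecting cups when I need vesicles. If the kinase stayed off, my positive control would be negative and I'd reject good antibodies.

The resemblance is only in the inference, and the design has to come from what is known of PINK1. An OPA3-anchored fusion can accumulate well without detectable Parkin or ubiquitin phosphorylation, even following depolarization, probably because it never engages the TOM import complex. Parkin recruitment is reported elsewhere, so this may not be universal and needs checking here.

I'll use full-length wild type, which enters TOM and retains the predicted helix from Ile111 that packs against the C-terminal extension. Kinase-inactive D384A and any anchored candidate will run beside it, with vehicle or 10 µM CCCP for three hours. Established antibodies must confirm phospho-ubiquitin and phospho-Parkin before I label any lysate positive.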